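Mapping ancient plaque DNA to a reference genome is meant to trace one bacterium's history. When an unrecognised sister species also maps, and is commoner in older samples, differences between species masquerade as evolution.

Pooled lung-function references probably suffer similarly. The ancestry mix varies with age, and the fitted curve appears to absorb it, flattening the decline in old age. Both comparisons let the membership vary along with the factor of interest.

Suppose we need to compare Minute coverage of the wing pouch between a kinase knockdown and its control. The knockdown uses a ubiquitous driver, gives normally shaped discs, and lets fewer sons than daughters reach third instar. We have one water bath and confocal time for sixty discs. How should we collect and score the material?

Here the sexes correspond to the species or ancestries, and survival alters their mix. Taking whatever is available would make the knockdown female-rich, raising coverage and suggesting rescue.

Males have substantially lower Minute coverage, with no detectable difference in border apoptosis. The cause is unknown, but the gap persists with autosomal FLP and is absent in neutral clones.

1. Sex larvae before dissection, and use females for both genotypes.
2. Include female controls in every heat-shock batch.
3. Divide loser area by pouch area.
4. Image the full depth, and separately score the apoptotic fraction of losers in clone centres and within 8 µm of winners.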